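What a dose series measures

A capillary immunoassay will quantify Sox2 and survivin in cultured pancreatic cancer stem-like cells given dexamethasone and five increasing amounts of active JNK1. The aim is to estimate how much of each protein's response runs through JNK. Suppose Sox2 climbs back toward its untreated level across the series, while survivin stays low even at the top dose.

All five doses supply the same isoform. To see why that matters, approximate a normalized peak area as

Y = b + a₁J₁ + a₂J₂,

where J₁ and J₂ are the activities of JNK1 and JNK2, the coefficients describe the protein's dependence on each, and b covers other inputs.

Dexamethasone lowers both activities. Adding an amount x of JNK1 activity changes Y by a₁x, so the slope contains no information about a₂. A protein governed by JNK2 and a protein unrelated to JNK both give flat lines, however precise the instrument.

To expose a₂, J₂ must change separately. Knock down each isoform without steroid, alongside nontargeting siRNA, and measure both kinases and both outputs. Selective JNK1 loss gives ΔY ≈ a₁ΔJ₁, and selective JNK2 loss gives ΔY ≈ a₂ΔJ₂. In these cells, Sox2 depends mainly on JNK1 and survivin mainly on JNK2.

Dexamethasone could also change b, since MKP-1 dephosphorylates ERK and p38 as well as JNK. So run the knockdowns, expect survivin to follow JNK2, and then try the dose series with active JNK2 before estimating JNK's share.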